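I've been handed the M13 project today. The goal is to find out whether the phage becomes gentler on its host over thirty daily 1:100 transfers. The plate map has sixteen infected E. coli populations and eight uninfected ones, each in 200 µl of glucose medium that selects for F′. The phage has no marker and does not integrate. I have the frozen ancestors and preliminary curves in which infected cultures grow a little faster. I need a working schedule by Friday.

What will keep the phage there until day thirty? The medium only holds F′. As infections age, phage copy number and output drop, and uninfected daughters appear. Even with that early growth advantage, I could finish with most wells empty of phage. Fresh susceptible cells should help, probably by allowing new infections. Vertical transmission isn't my treatment, so I can add them.

Each evening I'll start uninfected ancestor in the same medium, always from frozen stock so that it doesn't evolve. The next day I'll dilute it 1:100. Each new well gets 196 µl of medium, 2 µl of yesterday's whole culture and 2 µl of that dilution.

My added fraction is f = A/(A + E), with ancestral cells A and transferred cells E each calculated as volume times density. Equal overnight densities give about 1%. If the ancestor is twice as dense, I'll dilute it 1:200.

I want the hosts to evolve too, so replacing half of them daily would be excessive. Even 1% brings gene flow and horizontal transmission, which I must report, and my eight controls need the same supplement. The minimum that works is unknown, so I still need to confirm retention.

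Growth curves won't tell me, since a population can stay fast after losing its phage. At every fifth transfer, including the thirtieth, I'll filter samples from all 24 wells and spot 2 µl of each on a 0.7% agar overlay seeded with susceptible ancestor. Including the controls lets me catch cross-contamination. I'll record positives as producing phage, without assuming that every cell is infected. Negative populations get PCR for phage genes, in case defective or integrated copies remain.

Finally, I'll infect the ancestor with evolved and original phage and compare growth. A phage that looks gentle in its own hosts may still harm the ancestor.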